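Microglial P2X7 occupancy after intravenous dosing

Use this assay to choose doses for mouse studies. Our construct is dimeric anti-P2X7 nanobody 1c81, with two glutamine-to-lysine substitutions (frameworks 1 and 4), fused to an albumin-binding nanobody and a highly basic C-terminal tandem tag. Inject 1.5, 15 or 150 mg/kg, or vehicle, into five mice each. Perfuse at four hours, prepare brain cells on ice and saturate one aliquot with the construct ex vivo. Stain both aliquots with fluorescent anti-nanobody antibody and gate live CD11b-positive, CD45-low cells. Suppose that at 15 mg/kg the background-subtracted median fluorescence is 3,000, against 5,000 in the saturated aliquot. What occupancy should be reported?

Following the construct from the vein, I see it bind albumin, circulate for four hours and enter the brain in small amounts, where it meets microglial P2X7. Could the added positive charge spoil that encounter? The substitutions are in the framework and the tag is at the far terminus, away from the binding loops, so a major loss of binding seems unlikely. Any modest affinity loss would be part of this construct's real occupancy. Both aliquots also carry the same molecule, so detection efficiency cancels.

The basic tag could stick to anionic cell surfaces, but such binding should mostly wash away more readily than a bivalent nanobody on its receptor, and the live gate excludes the stickiest cells. Even 500 nonspecific units in both readings would only move the result from 60% to 56%. P2X7-deficient cells would check this, but nothing here suggests a large contribution.

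Next I ask whether occupancy changes after the mouse dies. Cold suppresses internalisation and bivalent binding slows dissociation, so bound construct should largely stay put. Free construct released during dissociation could, however, reach empty receptors. As a rough estimate, plasma contains a few micromolar, and good perfusion might leave 0.05 µL of it in the brain. Dispersed into 5 mL, that gives about 30 pM. With a cold association rate of roughly 100,000 per molar per second, half an hour fills under 1% of the empty receptors. Ten times more carryover, allowing for construct released from tissue, would add only a few percentage points. Poor perfusion or a long wait in a small volume would be needed to change the reading much.

I would report about 60% occupancy, from 3,000 divided by 5,000, of accessible surface P2X7 on microglia four hours after 15 mg/kg. For dose selection, that is substantial but incomplete engagement at this time point.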